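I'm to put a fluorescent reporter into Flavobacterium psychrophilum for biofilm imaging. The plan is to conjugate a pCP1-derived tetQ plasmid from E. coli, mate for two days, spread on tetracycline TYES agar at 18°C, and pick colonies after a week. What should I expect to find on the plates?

My only sign of success would be that something grows. But a selection reveals whatever survives it, and if unchanged cells can get through, failure looks just like success.

Here the unchanged cells are recipients without the reporter. I could pick them, see no fluorescence, and blame a perfectly good construct.

So I should be ready for hundreds of colonies by days 6–7 even if nothing transfers. This species can give that many on tetracycline TYES with a plasmid-free donor, for reasons nobody knows. I'll replace the tetQ coding sequence with aac(6′)-aph(2″), keep the expression signals, and select on 10 µg/mL gentamicin, where real transconjugants come up in about 3–4 days without that background. I'll run a matched mating with the empty donor, look daily, and pick while its plates are blank. Only restreaked clones that yield plasmid on extraction will go to the microscope.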